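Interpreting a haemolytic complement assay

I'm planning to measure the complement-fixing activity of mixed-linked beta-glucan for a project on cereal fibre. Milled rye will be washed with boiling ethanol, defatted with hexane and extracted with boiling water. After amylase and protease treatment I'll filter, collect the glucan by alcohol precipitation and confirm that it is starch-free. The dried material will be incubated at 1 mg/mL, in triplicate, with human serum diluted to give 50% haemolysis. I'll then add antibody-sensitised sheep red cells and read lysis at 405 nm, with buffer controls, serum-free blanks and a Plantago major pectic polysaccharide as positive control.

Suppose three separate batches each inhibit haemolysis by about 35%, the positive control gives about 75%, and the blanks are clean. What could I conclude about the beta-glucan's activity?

The assay responds to everything in the dried powder, so its composition comes first. As rough estimates, 100 g of rye contains 2 g of beta-glucan and 7–10 g of arabinoxylan. Boiling water might release 0.5–1 g of the glucan alongside 2–3 g of arabinoxylan. Ethanol and hexane remove small molecules and lipids, while amylase and protease remove starch and protein. None removes arabinoxylan, and alcohol precipitates it with the glucan. A starch-free product could therefore easily be mostly arabinoxylan.

At 1 mg/mL of powder, the serum might meet roughly 0.6–0.8 mg/mL arabinoxylan and only 0.2–0.3 mg/mL beta-glucan. A trace contaminant would need exceptional potency to explain the result, but the main component needs only modest activity, which is plausible for a branched plant polysaccharide. Three batches would reproduce the same mixture, and neither the blanks nor the positive control can identify its active part.

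Saturation is much less of a concern. A 35% inhibition takes lysis from 50% to about 33%, within the responsive part of the curve. The positive control takes it to about 13%, where the curve begins to flatten, so the two percentages should not be read as a potency ratio. Reduced lysis can also reflect either consumption or blockade of complement, which an activation product such as C3a would help distinguish.

The supportable conclusion is that a hot-water rye polysaccharide extract, probably rich in arabinoxylan, reproducibly reduces complement haemolysis by about 35% at 1 mg/mL. The beta-glucan's own activity remains undetermined. Measure the glucan, arabinose and xylose contents, then compare lichenase-digested, xylanase-digested and untreated portions, with enzyme-only controls. Activity that disappears with lichenase and survives xylanase could reasonably be assigned to the beta-glucan.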